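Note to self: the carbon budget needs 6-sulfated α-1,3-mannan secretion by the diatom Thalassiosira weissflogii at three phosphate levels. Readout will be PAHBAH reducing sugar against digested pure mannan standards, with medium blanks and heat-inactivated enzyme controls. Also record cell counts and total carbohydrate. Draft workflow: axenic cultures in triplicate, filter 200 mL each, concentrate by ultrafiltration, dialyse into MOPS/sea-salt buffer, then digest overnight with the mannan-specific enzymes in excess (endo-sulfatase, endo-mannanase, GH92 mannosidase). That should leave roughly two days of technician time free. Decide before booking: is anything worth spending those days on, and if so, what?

The standards are pure mannan, whereas the samples will contain everything large that the diatom released. Medium blanks contain none of that exudate, and heat-inactivated enzymes reveal only the reducing signal already present. All of these could behave perfectly while the mannan in the samples was only partly digested.

What might hold digestion back? Phosphate can inhibit sulfatases, which would be especially awkward with phosphate as the treatment, but dialysis should remove it along with free sugars. Salinity differences disappear in the common buffer. Bacterial consumption is excluded by axenic culture, and enzyme specificity makes a large signal from laminarin unlikely.

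Ultrafiltration and dialysis, however, both retain proteins and other polymers, concentrating them alongside the target. These could bind the enzymes or trap the mannan in aggregates. Because the mannanase and mannosidase depend on prior desulfation, interference with the sulfatase alone could suppress the whole signal. An excess established on pure substrate need not be an excess in this mixture.

Would the error be noticed? Phosphate limitation often changes the amount and composition of diatom exudate, so incomplete digestion could mimic or conceal a treatment effect, with triplicates agreeing closely. Total carbohydrate would not settle it, since a low mannan fraction is perfectly believable. A carbon budget also needs absolute amounts, so even uniform suppression matters.

Anion exchange suits this problem, because a heavily sulfated mannan should bind strongly while neutral glucans and much of the protein wash away. It adds handling losses, but those can be measured. Spiking the crude concentrate would be a weaker use of the time, since added mannan might digest readily while native, aggregated mannan did not.

I would book the two days for anion-exchange cleanup, with a salt wash and high-salt elution ahead of the planned dialysis and digestion. Carry a mannan-spiked portion of filtrate from each phosphate level through the whole procedure. If recovery is high or consistently moderate, correct for it; if it is poor or erratic, adjust the elution before reporting secretion rates.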